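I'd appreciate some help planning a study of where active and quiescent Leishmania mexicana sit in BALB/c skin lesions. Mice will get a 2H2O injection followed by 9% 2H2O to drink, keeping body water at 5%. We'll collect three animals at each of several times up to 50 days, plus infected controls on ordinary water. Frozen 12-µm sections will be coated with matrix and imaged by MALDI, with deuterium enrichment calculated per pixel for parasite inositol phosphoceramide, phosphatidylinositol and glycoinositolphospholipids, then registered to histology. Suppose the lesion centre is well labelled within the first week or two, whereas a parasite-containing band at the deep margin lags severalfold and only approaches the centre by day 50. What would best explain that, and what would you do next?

The first thing I'd consider is whether the deep band simply receives less label. Water equilibrates through the body within hours and diffuses across a millimetre of tissue in roughly minutes to tens of minutes. Even a poorly perfused, fibrous margin could not exclude it for weeks, so delivery is far too fast to explain your lag.

Next I'd ask whether the signal comes from living parasites. Lipid left by dead amastigotes, or overlapping background ions where parasites are sparse, could dilute the enrichment. For a severalfold lag, though, that material would have to supply most of the signal. This is unlikely if all three lipid classes agree, their isotope patterns look right in your ordinary-water controls, and histology shows intact amastigotes.

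The late catch-up is a little more ambiguous. It could reflect slow synthesis by every parasite, occasional bursts of activity, or gradual arrival of labelled parasites from the centre. Pixels average over cells and each time point uses different mice, so you can't readily separate these. That affects how long you can say an individual parasite stays quiet, but leaves the early regional difference intact.

The best explanation is therefore a slow-growing, metabolically quiescent population at the deep margin, with more active parasites in the centre. I'd fit labelling curves for each lipid and region, sampling densely over the first two weeks, and report the rates as lipid replacement, which includes both growth and membrane turnover. Convergence by day 50 is expected as both regions approach the ceiling set by body water.

Next, I'd stain adjacent sections for parasites, collagen and macrophage markers to define the niche. I'd also microdissect both regions, measuring deuterium in DNA from isolated amastigotes to assess replication, and use outgrowth from fresh tissue to confirm viability. You could then ask whether the deep population preferentially survives a standard treatment such as miltefosine.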